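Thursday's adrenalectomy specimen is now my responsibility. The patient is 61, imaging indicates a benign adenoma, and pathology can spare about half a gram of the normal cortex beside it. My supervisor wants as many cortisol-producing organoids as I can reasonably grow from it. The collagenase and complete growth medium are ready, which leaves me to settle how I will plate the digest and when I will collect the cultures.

These cells need freedom to clump together, so I will seed them straight into liquid medium, about 30,000 per well. Our customary Matrigel domes would probably hinder that assembly, leaving adherent cells that are mostly lost during passaging. To keep them afloat, I will precoat a 24-well plate with 1.6% Pluronic F-127 in PBS for two hours at room temperature and give it two PBS rinses. I must spare the aggregates when feeding every three days. Collection will be no later than passage three, because expansion then slows markedly.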